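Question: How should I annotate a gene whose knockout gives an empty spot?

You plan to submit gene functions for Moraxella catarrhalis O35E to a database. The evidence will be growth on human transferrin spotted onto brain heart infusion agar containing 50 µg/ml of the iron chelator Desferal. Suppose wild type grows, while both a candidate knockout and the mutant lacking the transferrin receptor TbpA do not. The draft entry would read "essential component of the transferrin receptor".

An empty spot depends on the chelator concentration as well as the missing gene. On this agar, O35E lacking the iron transporter CopB fails on transferrin at 40–50 µg/ml, exactly like the TbpA mutant, but grows weakly at 30. Your single plate cannot tell an accessory gene from an essential one.

Repeat the assay at 30 and 50 µg/ml, the ends of the range in which the O35E receptor mutant fails and wild type grows fully. Spread the candidate and both controls separately. Spot buffer, transferrin and human lactoferrin, using 5 µl of each iron-loaded protein at 50 mg/ml, and incubate overnight at 37°C with 5% CO2. Confirm that the controls separate on transferrin at both levels.

Do not drop to 20 µg/ml. The background stays clean there, but the TbpA mutant grows like wild type.

Weak growth at 30 suggests an accessory role. A defect on both proteins suggests a shared function rather than a specific receptor. Reserve "required for transferrin use" for failure at both ends, and enter the concentrations with the annotation.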